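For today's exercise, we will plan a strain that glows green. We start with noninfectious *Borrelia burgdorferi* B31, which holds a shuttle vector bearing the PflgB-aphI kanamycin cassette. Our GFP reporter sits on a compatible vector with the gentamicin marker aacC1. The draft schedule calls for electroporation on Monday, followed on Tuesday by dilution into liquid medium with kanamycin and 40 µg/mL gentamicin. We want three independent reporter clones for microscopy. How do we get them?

Begin by postponing Monday's electroporation. Selection only helps if the starting strain cannot grow, and B31 of this kind does grow in sparse liquid culture at 40 µg/mL gentamicin. Its minimum inhibitory concentration, or MIC, is around 80, about four times that of strains with unrelated markers. The cassette is the leading suspect, ahead of a chance mutation. Following the draft could give you plates full of cells that never received the reporter.

So measure your own parent first. Set it beside its unmarked ancestor, which gives the baseline, and an aacC1 strain, which shows what a transformant can withstand. Prepare final gentamicin concentrations of 10, 20, 40, 80, 160 and 320 µg/mL by mixing 100 µL of double-strength drug with 100 µL of culture in duplicate wells. A culture at 20,000 cells/mL serves for a basic assay, but match the density, medium and duration to your real selection.

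Incubate at 34°C in 5% CO2 for at least four days. Examine five or more dark-field views per well, and call even one motile spirochete growth. Several days later, look for the red medium turning yellow. The lowest dose without growth is the MIC.

Now the path forks. If 40 stops your parent, use 40. If the parent grows there, try at least 80 and never less than its MIC. Doubling the MIC, say to 160, may buy some safety, and B31 with aacC1 grows in liquid even at 640. Leave kanamycin at 200 µg/mL.

On either path, carry cells electroporated without DNA through the entire selection. If they keep growing despite the higher dose, try moving the reporter to a streptomycin marker and selecting at 100 µg/mL. If they stay blank, pick your candidates and keep three independent clones that pass PCR for the new marker.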